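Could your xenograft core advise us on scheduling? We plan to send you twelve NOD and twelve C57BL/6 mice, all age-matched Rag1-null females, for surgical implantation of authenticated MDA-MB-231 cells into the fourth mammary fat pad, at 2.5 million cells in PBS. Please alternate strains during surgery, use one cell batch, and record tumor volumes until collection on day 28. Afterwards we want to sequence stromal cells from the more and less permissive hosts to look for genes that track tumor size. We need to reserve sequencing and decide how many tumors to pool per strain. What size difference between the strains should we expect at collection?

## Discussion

The usual expectation favors NOD. Its SIRP alpha binds human CD47 well, restraining macrophages, and the strain also lacks complement C5 and has relatively weak natural killer activity. These traits help human blood cells engraft, but it is less clear that they set the size of a solid tumor at four weeks.

Both strains here lack mature T and B cells, yet both retain the common gamma chain and therefore have natural killer cells. The vigorous growth familiar from NSG or NRG mice cannot be assumed for NOD mice lacking only Rag1. Meanwhile, 2.5 million aggressive carcinoma cells deposited together in a fat pad are less exposed to clearance than circulating cells, and may establish in either host. Their subsequent volume also depends on blood supply, matrix and myeloid cells that can support growth. The NOD advantage could consequently shrink considerably.

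Matching age and sex, alternating surgery and using one cell batch remove the main technical sources of a false difference. Implantation in PBS treats both strains equally, although variable establishment may widen the spread. If the standard deviation were 40% of the mean, twelve mice per group would reliably detect only a difference approaching 50%.

The best planning expectation is therefore little or no clear size difference on day 28, with modest, overlapping tumor volumes. Confidence is moderate, and a NOD advantage remains possible, but no particular fold difference is safe to budget on. Stromal expression will differ between these backgrounds regardless of growth, so strain pools could not identify genes tracking size. Preserve tumors individually so that size can be examined within each strain, and keep the sequencing reservation provisional until the volumes show whether a more permissive host exists.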